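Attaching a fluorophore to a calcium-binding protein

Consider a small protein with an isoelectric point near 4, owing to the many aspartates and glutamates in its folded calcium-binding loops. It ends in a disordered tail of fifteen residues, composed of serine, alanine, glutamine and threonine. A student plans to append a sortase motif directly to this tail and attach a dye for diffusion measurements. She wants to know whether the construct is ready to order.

A junction is judged by the five or so residues preceding the motif. When these form an acidic cluster, ligation can be slow and incomplete even in a disordered region, and inserting a glycine is a sensible precaution. A motif pressed against a folded domain may also need a spacer, for steric reasons.

Neither condition holds here. The acidic residues responsible for the low isoelectric point lie in the folded loops, while the motif follows fifteen flexible, uncharged residues. The student should therefore order the direct fusion, with the customary glycine after the motif.

Labeling then follows ordinary practice. She sets up a small room-temperature reaction with the dye peptide at its working concentration and records intact mass spectra at intervals. Using deconvoluted peak areas, conversion equals product / (product + substrate + hydrolyzed protein), with each solvent adduct assigned to its parent. The time at which product stops rising sets the length of the preparative reaction. Finally, she compares calcium binding in the labeled and native proteins before measuring diffusion.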